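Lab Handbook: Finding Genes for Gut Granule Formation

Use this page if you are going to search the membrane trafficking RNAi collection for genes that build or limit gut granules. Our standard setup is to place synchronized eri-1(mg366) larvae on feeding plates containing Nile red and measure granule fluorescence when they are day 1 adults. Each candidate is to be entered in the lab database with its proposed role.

The same clone can raise this signal in eri-1 and lower it in N2, or the reverse, although many hits are just fainter in N2. Nobody has pinned down the reason.

1. Reassay candidates in four biological replicates of N2, because you need enough agreement to tell a faint effect from an inverted one.

2. Plot the strains' log fold changes against each other, each relative to its own vector. This removes baseline differences and exposes opposite signs.

3. Set up the discordant clones in both strains on one day, with common cultures and matched stages, so that run differences cannot pass for strain differences. Include vector as the baseline and pgp-2 RNAi, whose drop in signal shows that feeding worked.

4. Look for arrest and gut damage, since either can distort staining.

5. Take healthy, still discordant cases to a mutant or rescue, which shows what losing the gene does overall.

Enter concordant hits normally, and mark discordance that disappears at step 3 as a probable run effect. For healthy, persistent cases, record both directions and leave the role blank until step 5 is done.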